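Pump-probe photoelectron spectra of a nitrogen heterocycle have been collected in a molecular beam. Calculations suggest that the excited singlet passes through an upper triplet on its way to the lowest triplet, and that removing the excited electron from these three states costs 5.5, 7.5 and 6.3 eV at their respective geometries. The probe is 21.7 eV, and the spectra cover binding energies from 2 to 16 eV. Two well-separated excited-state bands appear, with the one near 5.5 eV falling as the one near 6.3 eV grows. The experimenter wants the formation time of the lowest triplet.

Begin with the origin of the signal. Each state contributes its population N multiplied by its photoelectron spectrum σ, and the instrument response blurs the sum in time:

S(E,t) = IRF ⊗ Σ σᵢ(E)Nᵢ(t).

A band can therefore be absent because either N or σ is small.

Consider σ first. Ionization usually ejects the excited electron and preserves the hole, so each state's dominant configuration selects a particular cation state. Energy conservation, with both states at the excited state's geometry, gives the electron's kinetic energy:

eKE ≈ E(probe) − [E(correlated cation) − E(excited state)].

When this is negative or barely positive, even a long-lived state may go unseen. The risk is greatest for deep holes, especially in triplets lacking a low-lying singlet counterpart. Such cases call for more energetic photons or transient absorption.

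Here, however, the probe supplies 21.7 eV. The singlet, upper triplet and lowest triplet give electrons of about 16.2, 14.2 and 15.4 eV. Every channel is wide open, and every band lies inside the recorded window. The ordinary population analysis applies.

Now consider N. For an intermediate filled at rate k₁ and emptied at rate k₂,

N₂(t) = k₁[exp(−k₁t) − exp(−k₂t)]/(k₂ − k₁).

When k₂ greatly exceeds k₁, this peaks at roughly k₁/k₂, and the final population reduces to

N₃(t) ≈ 1 − exp(−k₁t).

The product then rises as the singlet falls, just as the spectra suggest.

Proceed by subtracting the unpumped background and integrating each band. Fit the decay and rise with exponentials convolved with the measured response, and confirm that their constants agree within uncertainty. Inspect the residuals, particularly near 7.5 eV, for a weak or overlapping component. If they are featureless, fit a shared constant and report 1/k₁ as the formation time. The upper triplet, if visited, empties too quickly to accumulate appreciably, and no additional experiment is needed.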